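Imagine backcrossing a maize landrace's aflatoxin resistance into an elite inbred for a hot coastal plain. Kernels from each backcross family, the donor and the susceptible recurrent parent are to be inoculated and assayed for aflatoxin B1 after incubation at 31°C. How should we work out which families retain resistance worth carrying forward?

Assay families and both parents at 31°C and 35°C. Each reading reflects what living kernels allow at one temperature. Resistance at 31°C can disappear at 35°C while sporulation stays low, although just one accession and isolate are known to behave so. It follows that matching the donor at 31°C cannot guarantee resistance in heat, and that toxin itself must be measured.

Use intact living kernels at 25% moisture, about 350,000 spores per gram of a local toxigenic isolate, and three 10 g flasks per entry per temperature for five days. Carry forward families whose toxin remains low at 35°C while the recurrent parent's remains high.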